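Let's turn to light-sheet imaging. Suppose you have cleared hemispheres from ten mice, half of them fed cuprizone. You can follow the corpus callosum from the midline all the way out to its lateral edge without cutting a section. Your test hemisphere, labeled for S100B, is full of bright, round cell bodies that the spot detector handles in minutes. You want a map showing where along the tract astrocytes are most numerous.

Now, what would a dip on that map mean? It might just mean that the astrocytes there lack S100B. At the demyelinating midline, nearly every GFAP-positive cell has it. Move sideways and you may lose a third or more. Imaging the whole volume cannot reveal an unlabeled cell.

So before you commit those hemispheres, stain spare tissue from both groups for GFAP, S100B, SOX10 and DAPI. Set aside the SOX10-positive cells, which are oligodendroglia. Count everything left that carries either astrocyte marker, and ask what fraction each marker catches. Do that separately at the midline and at a fixed lateral position. You need your own figures, because the evidence for this pattern is slim, and even yours will be ceilings, since cells lacking both markers stay invisible.

Pick the label whose fraction stays high in both groups. In lateral lesions, expect to prefer GFAP, even though you must then score a shell around each nucleus. Call the result a map of marker-positive astrocytes, and check any gradient with locally validated ALDH1L1.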